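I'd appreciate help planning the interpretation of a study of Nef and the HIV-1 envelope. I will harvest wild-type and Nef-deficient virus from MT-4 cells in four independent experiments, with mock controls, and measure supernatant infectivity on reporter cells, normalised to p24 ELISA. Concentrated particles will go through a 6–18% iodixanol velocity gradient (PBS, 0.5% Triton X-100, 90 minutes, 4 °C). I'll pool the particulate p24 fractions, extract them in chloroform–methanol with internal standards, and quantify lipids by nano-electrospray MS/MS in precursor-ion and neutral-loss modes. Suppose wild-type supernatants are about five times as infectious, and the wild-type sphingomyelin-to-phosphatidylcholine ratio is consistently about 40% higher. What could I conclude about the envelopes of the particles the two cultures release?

A virion leaves an MT-4 cell wrapped in a bilayer whose composition Nef could plausibly influence. It keeps that envelope in the supernatant, where infectivity is measured, and largely keeps it through concentration. On entering the gradient, however, it meets 0.5% Triton X-100, roughly thirty times the critical micelle concentration. Detergent inserts into its membrane and, within seconds to minutes, begins carrying lipids away in mixed micelles. The particle then spends the rest of the 90 minutes moving into fresh detergent, leaving dissolved lipid behind.

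Could the cold protect it? At 4 °C, ordered patches rich in sphingomyelin and cholesterol can resist Triton, but much of the phosphatidylcholine is extracted. That selectivity acts directly on the ratio being measured and could easily exceed a 40% effect. Whatever still sediments with p24 will be surviving cores, immature Gag shells and associated membrane remnants. Finding particulate p24 therefore does not show that an envelope survived.

Treating both viruses identically does not rescue the comparison. Two envelopes with the same starting ratio could retain different lipids if their cholesterol content or protein attachments differ, and would do so reproducibly. Internal standards added at extraction cannot correct for earlier losses, while mock controls only reveal background.

The supported conclusions are that wild-type supernatants are about five times as infectious per unit p24, and that their detergent-resistant, sedimenting material has a higher sphingomyelin-to-phosphatidylcholine ratio. The composition of the released envelopes remains undetermined, as does any link between lipids and infectivity. The gradient should be run without Triton, with intact particles confirmed by retained infectivity or protease protection of p24, and vesicle carryover checked against matching mock fractions. A difference that persisted then would support a Nef-dependent change in envelope composition.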